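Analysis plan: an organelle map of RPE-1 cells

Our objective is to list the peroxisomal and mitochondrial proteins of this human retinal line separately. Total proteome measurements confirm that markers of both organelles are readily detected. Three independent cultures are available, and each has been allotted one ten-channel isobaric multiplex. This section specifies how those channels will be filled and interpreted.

Gentle, detergent-free lysates in isotonic sucrose, cleared at 200 × g, will yield nine pellets at forces rising to 120,000 × g and one supernatant. Profiles, each summing to one, will be matched to markers.

Stepped pelleting can distinguish our organelles, probably by size, more clearly than equilibrium banding in 8–18% iodixanol. That advantage is known from a single human line, and iodixanol results vary: mouse liver peroxisomes band distinctly denser than mitochondria when pelleting precedes a heavier gradient. We will therefore check pilot marker profiles, including pelleting's likeliest overlaps: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.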